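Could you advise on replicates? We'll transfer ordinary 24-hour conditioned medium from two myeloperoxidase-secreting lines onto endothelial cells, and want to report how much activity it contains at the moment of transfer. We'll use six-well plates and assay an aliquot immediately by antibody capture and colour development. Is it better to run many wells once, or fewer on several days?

Your enzyme spends a day among reactive substances, which can leave less of the working form than was made. Hydrogen peroxide in medium does irreversibly inactivate myeloperoxidase, differently for each line, so measuring intrinsic activity requires catalase during conditioning and collection.

That loss is an error only when you want the starting activity, though. You want what survives in untreated medium, and catalase would change that very quantity. Keep your usual cultures, and spread the replication over at least three independent days, with duplicate assay wells. Hold seeding, lighting and harvest time constant, and report activity per millilitre, treating each day as one replicate.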